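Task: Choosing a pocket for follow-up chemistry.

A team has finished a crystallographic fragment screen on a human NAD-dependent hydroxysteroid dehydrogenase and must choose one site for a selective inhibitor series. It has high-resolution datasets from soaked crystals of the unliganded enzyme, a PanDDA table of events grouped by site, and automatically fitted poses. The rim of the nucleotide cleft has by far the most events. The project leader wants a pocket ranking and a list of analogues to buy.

An event table records where each crystal's density departs from the average, whether a fragment bound or the protein moved. Without NAD, loops around its cleft can vary even in well-diffracting crystals. Ranking by event count may therefore direct the budget toward a mobile loop.

Hold the order and check whether the rim events recur with unrelated fragments or solvent alone. Complete the ground-state model and rerun. If they persist, rescreen with NAD co-crystallized, since its pocket is a poor prospect for selectivity anyway.

Start at 5 mM NAD, without steroid or inhibitor, and aim for L/(L + Kd) above 95%, taking L as free NAD in the drop. Confirm that the cofactor and ordered loops survive mock soaking, adding NAD to soaks if necessary. Because this remedy is sparsely documented, verify the background with about 40 solvent-only crystals and some fragment soaks first.

Then rank pockets by inspected, convincing ligands, and buy analogues of those. Assay them, because a bound fragment need not inhibit.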